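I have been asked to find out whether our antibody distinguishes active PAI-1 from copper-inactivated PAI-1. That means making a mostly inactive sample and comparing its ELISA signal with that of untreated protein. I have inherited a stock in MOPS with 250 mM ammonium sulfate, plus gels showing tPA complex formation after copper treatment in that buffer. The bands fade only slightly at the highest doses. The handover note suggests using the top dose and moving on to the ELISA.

I would be comparing two largely active samples, and might wrongly blame the antibody. This much ammonium sulfate protects against copper, putting the 30-minute midpoint above 1000 µM, versus roughly 150 µM at 100 mM salt. I'll leave the stock cold and dilute it 2.5-fold into ammonium sulfate-free MOPS just before treatment. Then I'll titrate copper for 30 minutes at 37 °C and pH 7.4. Those figures are only estimates, so I'll confirm with tPA that most activity is gone, relative to an incubated copper-free portion, before starting the ELISA.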